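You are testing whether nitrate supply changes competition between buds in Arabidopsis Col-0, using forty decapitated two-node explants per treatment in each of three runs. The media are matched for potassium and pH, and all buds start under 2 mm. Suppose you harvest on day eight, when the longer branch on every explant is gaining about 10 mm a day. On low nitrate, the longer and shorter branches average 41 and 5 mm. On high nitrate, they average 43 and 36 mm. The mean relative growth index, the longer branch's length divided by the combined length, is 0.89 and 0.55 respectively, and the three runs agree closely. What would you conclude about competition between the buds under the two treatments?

Look first at the lengths behind the index. The longer branch reaches 41 mm on low nitrate and 43 mm on high nitrate, which is nearly the same. The shorter reaches 5 mm and 36 mm. Almost the whole treatment effect therefore falls on the second branch.

The index works as a measure of competition when explants have an actively growing branch and are compared at similar stages. If low nitrate merely delayed everything, the ratio could mislead you by comparing an early stage with a late one. Here, though, the leading branches have similar lengths and are all gaining about 10 mm a day, so general delay or starvation is a poor explanation.

Could the high nitrate branches look equal because the leader finished growing and the other caught up? No, because the leader is still elongating rapidly. Could 0.55 reflect two dormant buds, which would also score near one half? Their lengths rule that out. Starting differences of under 2 mm are also unlikely to explain a 36 mm gap in only one treatment.

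Choosing the longer branch after the fact forces the index to be at least 0.5, but that applies to both treatments and cannot account for this separation. Matching potassium and pH removes the obvious side effects of changing the medium, and close agreement across three runs of forty explants per treatment makes chance unconvincing.

One harvest does limit the wording. The 5 mm branch might grow out later, and lengths alone cannot identify the signal holding it back. Neither point alters the comparison you made.

I would conclude that low nitrate strengthens competition between the buds as this assay measures it, with one branch dominating at little cost to its own elongation, while high nitrate lets both grow almost equally. I am confident in that reading for these explants through day eight, and would report it with both branch lengths beside the index.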